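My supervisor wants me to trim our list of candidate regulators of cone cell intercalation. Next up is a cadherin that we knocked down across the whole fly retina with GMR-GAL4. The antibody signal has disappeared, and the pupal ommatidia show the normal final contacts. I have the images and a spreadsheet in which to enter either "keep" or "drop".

I cannot drop it yet. Depleting a cadherin everywhere may leave competing junctions evenly matched, while depleting it in certain cells could tip the contest. I will express the same hairpin in small, marked clones and sort ommatidia by who expresses it: the cone cells that separate, those that meet, or the primary pigment cells around them, noting one or both of each pair. Once normal intercalation is over, I will compare each class's failure fraction with unmarked ommatidia and the whole-eye knockdown. Lumping classes together could hide the position that matters. For now, I am entering "keep".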